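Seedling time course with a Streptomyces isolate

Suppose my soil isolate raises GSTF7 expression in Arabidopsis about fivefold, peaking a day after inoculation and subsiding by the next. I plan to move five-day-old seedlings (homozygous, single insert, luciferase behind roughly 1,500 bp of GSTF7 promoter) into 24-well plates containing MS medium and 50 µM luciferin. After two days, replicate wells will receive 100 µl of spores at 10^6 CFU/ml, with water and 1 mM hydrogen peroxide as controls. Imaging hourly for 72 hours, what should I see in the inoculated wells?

A promoter fragment can miss distant regulatory elements, and luciferase won't share the native transcript's stability. However, Arabidopsis promoters are compact, so 1,500 bp probably contains the main stress-responsive elements. Differences are more likely to alter the size of a fivefold response than erase it.

Reporter persistence could blur the timing, but with luciferin present, luciferase activity turns over in roughly a few hours, against a response lasting two days. The two-day preincubation also clears the burst from previously accumulated enzyme. Substrate should last: assuming 1 ml per well, you have 50 nmol, or 3 × 10^16 molecules. Even a generous rough estimate of 10^8 reactions per second consumes only about 0.1% over five days. Slow chemical decay would affect the water wells similarly.

You should therefore see little change at first while the roughly 10^5 spores germinate, then luminescence rising to several times the water control. Expect a broad peak around 24 to 30 hours, perhaps near fivefold, falling towards control levels by 48 to 60 hours. Peroxide should give an earlier response, within hours. Normalise each well to its starting signal and compare with time-matched water wells to allow for growth and daily rhythms.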